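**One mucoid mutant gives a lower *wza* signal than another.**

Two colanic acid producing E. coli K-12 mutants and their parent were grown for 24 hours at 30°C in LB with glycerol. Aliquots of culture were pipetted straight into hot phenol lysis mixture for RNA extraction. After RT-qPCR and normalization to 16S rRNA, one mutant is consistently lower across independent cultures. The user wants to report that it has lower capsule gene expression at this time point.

**Assessment.** Capsule rankings can go wrong when they are inferred from mucoidy, which may largely reflect shed polymer. They can also go wrong when RNA comes from a pellet, because cells with anchored capsule may stay suspended and be discarded. Here, transcripts were measured directly and the culture went straight into lysis mixture. No cells were poured away, so the ordinary reading holds.

**Action.** Complete the standard analysis.

1. Confirm that the controls lacking template or reverse transcriptase are acceptable, and that both primer pairs amplify with efficiencies near 100%.
2. Calculate ΔCt for each culture as the *wza* Ct minus the 16S Ct.
3. Subtract the parent's mean ΔCt to obtain ΔΔCt, and express the fold change as 2^(−ΔΔCt).
4. Compare the mutants using their replicate ΔCt values, and give a confidence interval.

Report that the mutant has less *wza* transcript at 24 hours, stating the medium and temperature. There is no reason to repeat the harvest or test how well the cells sediment.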